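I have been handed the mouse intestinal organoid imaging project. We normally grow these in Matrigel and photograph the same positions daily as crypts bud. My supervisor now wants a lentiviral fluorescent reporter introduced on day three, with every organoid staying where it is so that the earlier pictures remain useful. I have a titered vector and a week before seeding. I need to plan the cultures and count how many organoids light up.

Most people would seed in Matrigel as usual and pipette vector into the medium on day three. That would label almost nothing, because set Matrigel keeps the vector from reaching the cells. Recovering the organoids for transduction would lose their positions.

I will therefore seed in Matrigel mixed with alginate microgels. My instinct says this should fail too, since Matrigel fills the gaps and bulk alginate has a tight mesh. But those properties do not predict delivery through the mixture, which lets vector in well. The reason is unsettled.

1. I will make 0.5 wt% alginate with 0.1 wt% calcium carbonate, add acetic acid dropwise at 1:500, and stir overnight at 1,000 rpm.
2. I will blend for one minute, strain through 100 µm, and pellet at 20,000g for 20 minutes. Two overnight medium exchanges will neutralize and equilibrate the microgels before I pellet again.
3. I will combine packed slurry and Matrigel 1:1 at 4 °C, seed at one shallow depth because deep organoids grow poorly, and set at 37 °C for 5–10 minutes.
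4. On day three I will add vector to the medium, piloting doses and exposure times beside pure Matrigel, suspension-transduced and vector-free controls.
5. A few days later I will score positive organoids and labeled cells within them, noting depth. If only the suspension works, I will check dose, depth and my microgels.
6. I will divide the labeled organoids needed by the product of imageable organoids per well and positive fraction to get the well count.

I can pencil in 0.8–0.9 for that fraction, but the evidence covers only breast cancer organoids and one reporter, so my pilot must supply the mouse value. I won't chase delivery with 1 wt% microgels or a 2:1 mixture, since either makes crypts shorter and wider.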